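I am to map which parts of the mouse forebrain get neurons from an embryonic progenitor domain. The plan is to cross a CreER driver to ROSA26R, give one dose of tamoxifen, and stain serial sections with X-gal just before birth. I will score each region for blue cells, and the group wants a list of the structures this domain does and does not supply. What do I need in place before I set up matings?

The "does not supply" half needs the most work. A region can stay unstained while receiving neurons from my domain, so simply listing the blue structures could leave out real descendants.

Recombination comes first, since ROSA26R marks most adult forebrain neurons given a suitable driver. I need Cre active in these progenitors before they make the neurons. Moving tamoxifen by a day can reduce label in one target while another still stains, so I will compare pulses on successive days. If recombination is weak and the driver still carries a neomycin cassette, removing it is worth a try. No-tamoxifen controls and Cre in situ hybridization will let me exclude leaky or ectopic activity and trust the blue regions.

Next is the reporter. Labs differ on how completely it labels neurons, so I will check it with my driver and age. I will immunostain spare sections from several animals and a Cre-negative control for β-gal and a neuronal marker, covering the blank regions and a known target. Double-positive cells in a blank region, with none in the control, would mean X-gal was missing neurons. A poorly labeled target would send me back to timing and efficiency. A well-labeled one would still leave the blanks open.

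There is limited, qualitative evidence that Tau-lox-STOP-lox-mGFP-IRES-nLacZ reveals some neurons that ROSA26R misses. Because my list depends on absences, I will cross the driver separately to that line, matching tamoxifen, age and section levels. CreER labeling is mosaic, so a difference counts as a reporter effect only if it recurs across animals and litters. I will keep ROSA26R for locating the progenitors, which Tau misses.

Regions with reproducibly labeled neurons in either cross will go on the map. The rest I will list as "no contribution detected," naming the driver, timing and reporters.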